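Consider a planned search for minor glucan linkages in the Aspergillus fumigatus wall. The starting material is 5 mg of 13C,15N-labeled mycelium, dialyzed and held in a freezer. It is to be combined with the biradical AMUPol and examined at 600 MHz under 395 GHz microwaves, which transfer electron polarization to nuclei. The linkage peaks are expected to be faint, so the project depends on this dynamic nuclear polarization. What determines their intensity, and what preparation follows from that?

Start with a single wall peak in a carbon cross-polarization spectrum. Its intensity is I = kNP, where N counts the contributing carbons, P is the polarization of nearby protons, and k collects the acquisition factors.

Now record the same rotor with microwaves on and off, changing nothing else. Both k and N cancel in the ratio:

ε = I(on)/I(off) = P(on)/P(off).

The enhancement ε therefore describes the surroundings of whichever carbons produce the peak. A glycerol peak reports on the solvent. To learn about the wall, use the sugar signals at 99–105 ppm, where glycerol does not contribute.

Nothing in this expression guarantees that adding radical raises P in the wall. In dialyzed, previously frozen A. fumigatus mycelium, simple mixing leaves ε at about one, and mixing longer does not raise it. Grinding in the radical solution brings it to about thirty. Better entry of radical into the wall is the likely reason, though more uniform freezing of the solvent into a glass could also account for it.

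Signal-to-noise grows as ε√t, where t is the acquisition time. Other things being equal, the time needed thus scales as 1/ε². Giving up a factor of thirty costs roughly nine hundred times as long, which turns an hour into more than a month. The preparation follows from that cost.

1. Make fresh 10 mM AMUPol in d8-glycerol/D2O/H2O at 60:30:10 by volume.
2. Add 50 µL to the 5 mg of mycelium and grind thoroughly for 10–15 minutes.
3. Load 3 mg, well hydrated, into a 3.2 mm sapphire rotor.
4. Spin at 8 kHz at the magic angle near 105 K, and measure ε.
5. If native conformation matters, compare peak positions and widths in conventional spectra taken before and after grinding.

Use the measured ε to set the scan count, and run the linkage search on the ground sample.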